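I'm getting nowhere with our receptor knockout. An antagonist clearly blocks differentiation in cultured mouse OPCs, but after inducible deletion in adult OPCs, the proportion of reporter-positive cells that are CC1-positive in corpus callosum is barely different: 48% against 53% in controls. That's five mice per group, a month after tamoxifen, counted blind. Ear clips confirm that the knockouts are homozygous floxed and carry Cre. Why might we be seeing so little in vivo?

I'd first suspect that many reporter-positive cells still have the receptor. Reporters often recombine more readily than floxed targets, and ear clips only establish genotype. Sort reporter-positive cells for qPCR of the floxed exon, or use exon-specific BaseScope on existing sections. If deletion is poor, try five daily tamoxifen doses or flox/null mice.

If deletion is good, consider these:

- The antagonist may act off target. If it still blocks differentiation in knockout cultures, you have your answer.
- Differentiation may be delayed but catch up, or be compensated in vivo. Look at 10 to 14 days, or after lysolecithin demyelination.
- Five mice per group could miss a modest effect, so check whether the confidence interval includes a difference you'd care about before adding animals.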